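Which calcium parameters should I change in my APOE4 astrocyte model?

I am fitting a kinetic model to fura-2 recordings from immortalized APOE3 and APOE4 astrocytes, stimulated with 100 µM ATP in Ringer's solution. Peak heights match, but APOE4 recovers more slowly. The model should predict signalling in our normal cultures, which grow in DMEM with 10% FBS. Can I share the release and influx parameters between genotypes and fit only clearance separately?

Record again with 10% FBS in the washes, bath and ATP solution before sharing those parameters. Just 2-5 minutes without serum can boost release and influx in APOE3 cells until their peaks match APOE4, hiding a roughly 2.5-fold difference. Your model would inherit that false equality. Fit the serum recordings, and treat Ringer's as a separate withdrawal condition. This effect is known from only one pair of lines, so check that five minutes back in serum lowers your APOE3 peaks while leaving APOE4 unchanged.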